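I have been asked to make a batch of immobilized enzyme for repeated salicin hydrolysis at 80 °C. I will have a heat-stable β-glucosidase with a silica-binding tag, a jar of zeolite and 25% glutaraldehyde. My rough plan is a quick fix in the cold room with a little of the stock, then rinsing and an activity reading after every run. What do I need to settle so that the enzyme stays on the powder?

The dose needs settling first, because "a little" won't do. With a short, cold fix, 0.5% leaves about half the enzyme removable by betaine, and even 3% gives up about a fifth. At 10%, nothing detectable elutes. The cold may be part of why it takes so much.

I'll bind about 20 µg to 5 mg of zeolite and wash with 50 mM phosphate, pH 6. Then I'll add 40 µL of stock plus 60 µL of buffer, rotate for 1.5 hours at 4 °C, and wash three times with 500 µL. I should expect clumps, and roughly half the activity left after a dozen short hot runs.

Clean rinses can't vouch for the fix, since the tag survives them by itself. I need betaine to release the tag. An aliquot and an uncrosslinked control will each get three five-minute rounds of 100 µL of 1 M betaine, pH 6, at room temperature, and I'll assay eluates and particles. Once the control elutes and my aliquot holds, I'll start the salicin runs.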